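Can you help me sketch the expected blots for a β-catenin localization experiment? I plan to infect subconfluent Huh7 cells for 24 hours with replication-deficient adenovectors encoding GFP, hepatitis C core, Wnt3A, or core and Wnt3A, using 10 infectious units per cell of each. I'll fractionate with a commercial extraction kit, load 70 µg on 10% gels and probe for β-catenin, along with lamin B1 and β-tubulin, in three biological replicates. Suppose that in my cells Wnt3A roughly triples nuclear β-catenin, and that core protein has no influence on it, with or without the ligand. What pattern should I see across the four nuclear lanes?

Let's draw the lanes as GFP, core, Wnt3A and core plus Wnt3A, then ask what else each ingredient does. We start with the vector, because the last lane receives 20 infectious units per cell and the others receive 10. Capsid entry and residual viral expression can affect signalling, so could the extra load mimic cooperation? It would need to shift nuclear β-catenin by perhaps 30 to 50% to stand out on a blot. These are modest doses of replication-deficient vector for only 24 hours, and an effect that large is unlikely. Competition between vectors should also be slight, especially as secreted Wnt3A reaches neighbouring cells. Topping up the single infections with GFP vector would tidy the design, but we wouldn't expect it to change the pattern.

Next we consider the extraction detergent and spins. Huh7 cells hold plenty of β-catenin at their junctions, and some membrane can travel with the nuclei without β-tubulin revealing it. That would add a similar background to every lane and shrink the apparent induction. If carryover equalled the basal nuclear signal, threefold would read as twofold, but it would not create a core effect.

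Finally, we put 70 µg on the gel, which is a generous load. Saturated bands could flatten the differences, so we use an exposure at which both β-catenin and lamin B1 remain in range. The 10% gel comfortably separates the proteins we need.

We should therefore sketch roughly 1, 1, 3 and 3 for β-catenin at about 92 kDa, normalized to lamin B1. GFP and core give matching faint bands, while Wnt3A and the combination give matching bands about three times stronger. Lamin B1 should be even at about 67 kDa, and β-tubulin should be faint or absent in all four nuclear lanes.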